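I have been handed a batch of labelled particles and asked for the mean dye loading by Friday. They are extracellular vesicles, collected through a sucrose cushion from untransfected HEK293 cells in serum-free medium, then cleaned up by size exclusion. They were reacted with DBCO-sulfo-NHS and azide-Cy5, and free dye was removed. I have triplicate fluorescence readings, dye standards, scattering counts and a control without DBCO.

Could this average be credited to the wrong particles? That happens in Gag virus-like particle preparations, where a minority of co-purified vesicles can take nearly all the amine-directed dye. These cells were never transfected, though, so there are no Gag particles, and vesicles are the very population I am meant to describe. The ordinary calculation applies. I will convert fluorescence to dye molecules per millilitre using the standards, divide by particles per millilitre, and subtract the corresponding no-DBCO value. Then I will report the mean and standard deviation of the triplicates.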